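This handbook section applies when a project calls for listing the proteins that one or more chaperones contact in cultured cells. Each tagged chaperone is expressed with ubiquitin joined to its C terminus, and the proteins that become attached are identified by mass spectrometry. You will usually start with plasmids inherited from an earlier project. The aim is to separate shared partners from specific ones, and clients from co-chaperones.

Build every bait with K48R ubiquitin. The wild-type version can wipe out nearly all hits for one bait, as with HSC70, while leaving a relative as close as HSP70 apparently unaffected. Chains extended from lysine 48 are thought to condemn the bait and its attached partners to the proteasome, so be especially wary of baits involved in degradation.

1. Sequence inherited plasmids and convert all of them to K48R, including those that already work. Success with one bait does not vouch for another, and mixed ubiquitin variants create false specificity.
2. Prepare matched ΔGG controls, which lack the last two glycines and cannot conjugate. Add a ubiquitin-only control to reveal capture that needs no bait.
3. Blot for a conjugate ladder. It should appear with the active bait and be absent with ΔGG, showing that trapping works.
4. Purify about twelve active and twelve ΔGG samples under denaturing conditions to remove noncovalent binders. Halving the replication can cost most of the list.
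5. Normalize to recovered bait to correct for yield, and impute missing values from the lowest 5% of intensities. Compute enrichment as mean active intensity divided by mean ΔGG intensity. Derive p-values from 1,000 random label reassignments, and hold the false discovery rate at 5%.
6. Discard ubiquitin-only hits and favor proteins found in independent experiments, because half or more of a list may not recur every time.
7. Run a substrate-binding mutant, such as HSC70 V438F. Likely clients drop out, whereas major co-chaperones stay.

For HSP70-family baits, expect HOP, HIP and HSP90. If almost nothing appears, inspect residue 48 before considering fusion geometry, endogenous competition or a small clientele.

This advice rests on one cell line, and degradation remains an inference. An unvalidated but sensible check is to compare both variants' ladders with and without a short proteasome block.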